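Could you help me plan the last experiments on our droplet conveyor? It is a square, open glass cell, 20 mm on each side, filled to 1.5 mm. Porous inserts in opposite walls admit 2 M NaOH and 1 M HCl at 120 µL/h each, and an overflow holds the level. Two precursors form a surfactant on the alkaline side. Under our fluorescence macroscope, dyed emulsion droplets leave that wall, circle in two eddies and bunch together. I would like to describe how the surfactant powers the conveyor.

First find out whether it does. Your feeds may produce both eddies unaided, while the surfactant only bunches the droplets.

1. Estimate the competing speeds from depth h, width L, viscosity μ and feed rate Q. Pumping gives Q/(hL), about 1 µm/s. Buoyancy gives Δρgh³/(48μL), up to about 2 mm/s for your undiluted density difference of roughly 60 kg/m³. Surface tension gives Δγh/(4μL), but a Δγ measured between separate solutions is only an upper bound.

2. Keep buoyancy under consideration whatever the direction. One overturning cell would carry the surface toward the denser base, but that picture may fail with an overflow and two feeds heavier than the bath.

3. Leave out one precursor, then the other, with both feeds running at the usual depth and rate. These runs matter most, because anything that survives both cannot require the product surfactant.

4. Exchange the feeds to check that the pattern follows the solutions and is not set by the inserts.

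5. Substitute water for each feed, then for both. Water alone may give a pattern. Since it removes chemistry and density contrast together, it cannot tell you which matters.

6. Score every run twice. Map circulation by particle image velocimetry averaged over about two minutes, and separately log where droplets bunch and disperse. Compare speeds as well as shapes, since the surfactant may add to existing eddies.

7. Test buoyancy directly. It remains unproven after the omissions, which leave neutralisation heat, salt gradients and any emulsifier in place. Using an additive with little surface activity, match the densities of the bath and both feeds, or reverse the contrast. Buoyant flow should weaken or reverse.

If the eddies persist without surfactant and bunching stops, write that the feeds drive the conveyor and the surfactant groups its cargo.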